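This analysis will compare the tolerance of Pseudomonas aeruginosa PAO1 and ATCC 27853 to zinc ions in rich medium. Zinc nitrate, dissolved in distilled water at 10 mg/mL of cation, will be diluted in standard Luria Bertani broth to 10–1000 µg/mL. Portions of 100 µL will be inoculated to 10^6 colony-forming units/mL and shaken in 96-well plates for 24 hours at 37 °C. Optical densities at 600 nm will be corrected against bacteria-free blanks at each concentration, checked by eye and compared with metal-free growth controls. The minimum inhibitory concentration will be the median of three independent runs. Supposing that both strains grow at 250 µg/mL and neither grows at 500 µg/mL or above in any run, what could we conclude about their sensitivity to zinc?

Zinc added to Luria Bertani broth is partly bound by amino acids and peptides, and some may precipitate with phosphate. The assay therefore measures how much total added zinc prevents growth in this medium, with the free ion concentration being considerably lower. The matched blanks and visual check help separate any precipitate from bacterial turbidity.

Binding and hydrolysis of zinc also release protons, and the broth is only modestly buffered, so could acidity be what stops growth? At 500 µg/mL, zinc is about 7.6 mM. It is a weakly acidic cation, and the peptides and phosphate in the broth take up much of the acid released. As a rough estimate, the pH might fall from 7 to between 5.5 and 6.5. P. aeruginosa grows well in that range, and the pH would have to approach 4.5 to keep a well clear for 24 hours. Acidification is therefore too small to explain the endpoint, and the inhibition can be attributed to zinc.

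If both strains grow at 250 µg/mL and neither grows at 500 µg/mL or above in all three runs, with normal growth in the metal-free controls, the median minimum inhibitory concentration will be reported as 500 µg/mL of zinc for each, provided no intermediate concentration was tested. The actual threshold would lie above 250 and no higher than 500 µg/mL, or between about 3.8 and 7.6 mM.

We would conclude that PAO1 and ATCC 27853 have the same zinc sensitivity at the resolution of this assay, with both tolerating several millimolar zinc in rich medium. A difference smaller than the twofold step could go undetected, and the endpoint describes inhibition of growth without establishing killing. Under these conditions, neither strain would be ranked as more tolerant than the other.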